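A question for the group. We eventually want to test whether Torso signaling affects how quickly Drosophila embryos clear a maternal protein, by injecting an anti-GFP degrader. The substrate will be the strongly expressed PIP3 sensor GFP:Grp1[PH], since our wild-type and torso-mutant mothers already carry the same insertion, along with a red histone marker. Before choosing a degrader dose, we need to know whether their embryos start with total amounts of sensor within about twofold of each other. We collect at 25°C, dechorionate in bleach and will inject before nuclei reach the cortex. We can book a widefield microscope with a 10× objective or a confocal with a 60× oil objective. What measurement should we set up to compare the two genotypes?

You need total sensor per embryo, to within twofold, at a stage before nuclei reach the cortex. An embryo is roughly 500 by 180 micrometers, so the 10× objective captures several whole, whereas the 60× samples a shallow patch near the surface.

The main worry is that Torso could alter PIP3 and move sensor onto the membrane, changing brightness without changing amount. The early embryo holds about ten nanoliters, so a strongly expressed sensor at a few hundred nanomolar amounts to roughly two billion molecules. Its surface is about a quarter of a million square micrometers. Even several hundred binding sites per square micrometer would capture only around a tenth of that pool. Membrane folds could raise this, but cellularization has not yet expanded the surface, and Torso acts mainly at the poles. Redistribution could therefore distort a cortical confocal measurement while barely moving the whole-embryo signal.

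Yolk scatters light, so widefield imaging favors the nearer layers, but that bias should be similar in equally sized embryos and largely cancel in the ratio. Yolk autofluorescence could make the genotypes look more alike, although strong expression should outweigh it. GFP maturation is unlikely to matter much, since protein deposited during oogenesis has had hours to mature. Bleach treatment is shared, and the histone marker lets you match stages, though its changing nuclear signal makes it a poor normalizer.

Book the widefield with the 10× objective and measure background-subtracted GFP intensity integrated over each whole embryo at injection age. Compare about twenty per genotype, spread over three collections and mounted side by side under identical settings. Check that no pixels saturate, and include embryos without GFP so that you can subtract autofluorescence. I would expect variation between embryos of a few tens of percent, so I am quite confident that the ratio of the means will tell you whether the genotypes start within twofold.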